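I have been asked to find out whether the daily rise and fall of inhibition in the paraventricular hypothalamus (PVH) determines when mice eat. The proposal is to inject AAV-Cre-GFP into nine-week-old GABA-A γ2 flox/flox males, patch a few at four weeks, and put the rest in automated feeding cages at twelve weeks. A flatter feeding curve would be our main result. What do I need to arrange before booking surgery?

The twelve-week readout stands out, because adult γ2 deletion leaves visible tissue loss in the mouse PVH by then. Apoptosis is already abundant at eight weeks. My patch recordings could show convincing disinhibition while sampling only survivors, and I cannot simply move feeding to week four, since the onset of death is unsettled. A flat curve would show that the PVH matters without showing that rhythmic inhibition does.

I need to cross in a Cre-activated, constitutive Rosa26 γ2 copy and keep the injection at nine weeks. This adult replacement flattens day–night differences in inhibitory currents and feeding, with no cleaved caspase-3 at 14–15 weeks.

I also need tissue at zeitgeber times 0, 6, 12 and 18 to confirm that γ2 protein is constant and near native levels. Otherwise, the wrong amount could explain the feeding.

At both the recording stage and the endpoint, I will count NeuN-positive neurons and stain for cleaved caspase-3 against injected controls. I will credit signaling only with normal counts and no rise in caspase. The cross starts first, and surgery waits.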